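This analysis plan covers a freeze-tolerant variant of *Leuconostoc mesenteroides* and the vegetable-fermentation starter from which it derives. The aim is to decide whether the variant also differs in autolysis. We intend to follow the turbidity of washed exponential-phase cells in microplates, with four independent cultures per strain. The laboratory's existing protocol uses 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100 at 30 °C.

**Design.** Every washed culture will be resuspended to OD600 0.7 with and without Triton, and both suspensions will be incubated at 30 and 37 °C. The detergent-free 37 °C condition is designated a main comparison and will be retained if plate space runs short.

**Rationale.** Related lactococci can differ in warm, plain buffer while appearing alike in detergent and barely lysing in plain buffer at 30 °C. This is not established for *Leuconostoc*, but it is reason enough to avoid resting a negative finding on the existing protocol.

**Outcome.** OD600 will be recorded every 15 minutes and blank-corrected. Percentage lysis will be 100 × (1 − ODt/OD0), where OD0 is the starting value.

**Decisions.** Strains will be compared within each condition against variation among independent cultures. Where both barely lyse, incubation will be extended. Clear, equal lysis will be reported as no difference under those conditions. A gap that persists in Triton will justify keeping the existing assay. If only plain buffer separates the strains, we will adopt that condition and state its temperature with the result.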